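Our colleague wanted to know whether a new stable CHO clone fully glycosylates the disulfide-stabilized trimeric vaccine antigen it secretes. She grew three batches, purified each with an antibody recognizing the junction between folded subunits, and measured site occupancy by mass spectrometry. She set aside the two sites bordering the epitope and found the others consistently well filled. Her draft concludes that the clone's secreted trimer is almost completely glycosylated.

The conclusion is broader than her sample allows. Her antibody picks out a particular conformation, and the trimers it misses may lack glycans anywhere. Dropping nearby sites therefore offers no protection, and neither does the disulfide. Some distant sites could read about 20 percentage points too high, or more, in all three batches.

She should measure trimer obtained by tag capture and size exclusion, expressing a tagged version if necessary. At least two independent harvests should each be divided between that route and her antibody. A native gel will check the trimer peak's size, though not its folding. With identical analysis, she can calculate each site's glycosylated share of the summed glycosylated and unglycosylated signals, then see whether the routes differ more than the harvests do. An average across sites would conceal the problem. The tag-derived figures, labeled accordingly, answer her question.

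Meanwhile, the draft should say, "These values describe antibody-captured trimer, and vacancy in total secreted trimer may be substantially higher." The effect is too sparsely documented to justify subtracting a standard amount.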